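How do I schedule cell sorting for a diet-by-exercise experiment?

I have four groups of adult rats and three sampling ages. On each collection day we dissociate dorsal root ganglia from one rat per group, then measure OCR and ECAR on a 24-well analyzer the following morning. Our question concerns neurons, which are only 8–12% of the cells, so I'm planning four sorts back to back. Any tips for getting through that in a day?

Accepted answer: You may need no sorts at all. In overnight preparations like yours, the small non-neuronal cells can contribute little even to ECAR, while sorting risks losing your large neurons. This isn't widely tested, so verify it for each group and age.

Seed extra wells on uncoated plastic and rinse them several times soon afterward. Neurons mostly detach and the rest stick. Run these beside untouched wells the next morning with matching injections. Then count with NeuN and DAPI, making sure that rinsing removed neurons and left plenty of other cells.

Divide the rinsed well's background-corrected rate by its non-neuronal count, multiply by the untouched well's non-neuronal count, and divide by the untouched well's corrected rate. That approximates the non-neuronal share. If it is too small to explain your effects on basal and stimulated OCR and ECAR, cancel the sorter. Otherwise, enrich or report mixed-culture results.

Keep all four groups on each plate, normalize to total nuclei, and compare neuronal percentages at every age. Slipping from 10% to 8% neurons would by itself cut rates by about a fifth.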